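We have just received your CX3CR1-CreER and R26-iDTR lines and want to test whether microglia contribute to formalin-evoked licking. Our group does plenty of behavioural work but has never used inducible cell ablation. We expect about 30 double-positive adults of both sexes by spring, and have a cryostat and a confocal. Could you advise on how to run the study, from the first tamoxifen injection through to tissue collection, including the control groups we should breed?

I would give tamoxifen, wait four weeks, ablate with diphtheria toxin (DT) and test three days after the last dose. The wait lets circulating monocytes be replaced by toxin-insensitive cells, while microglia stay sensitive. Dorsal root ganglion (DRG) macrophages, which can also promote pain, are still killed, but their numbers should recover by day 3, while spinal microglia remain largely absent.

At six to eight weeks old, inject tamoxifen in corn oil intraperitoneally at 150 mg/kg on alternate days for four doses. After the rest, give two intraperitoneal DT doses of 50 µg/kg, 48 hours apart, counting the second as day 0. Freeze single-use aliquots. The window is narrow and may shift, so pilot the lot in three mice each on days 2, 3 and 4. Choose the earliest day with control macrophage counts in DRG and paw skin and at least 80% spinal depletion.

Breed CreER heterozygotes to iDTR homozygotes, so Cre-negative littermates given both drugs provide your main control. Split the remaining double-positives between DT and saline after tamoxifen, balancing sexes, since the knock-in removes one Cx3cr1 copy. House any tamoxifen-free mice separately. About ten per group will reveal only large sex differences.

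Ablation can cause sickness, so record weight daily and check locomotion before formalin. Inject 20 µl of 2% formalin into the hindpaw and score licking blind, at 0 to 10 and 10 to 60 minutes.

Perfuse immediately with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut L3 to L5 at 30 µm for Iba1 and GFAP. Stain DRG for Iba1 and paw skin for F4/80, since macrophage loss can also reduce the second phase alone. Keep brain too, as its microglia will also be lost.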